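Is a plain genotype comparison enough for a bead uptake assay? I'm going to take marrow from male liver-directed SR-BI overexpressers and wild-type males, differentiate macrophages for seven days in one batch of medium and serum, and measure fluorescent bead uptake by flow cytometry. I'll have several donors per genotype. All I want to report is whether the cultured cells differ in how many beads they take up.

Yes, it is. This line causes trouble when sepsis deaths in whole animals are blamed on immunity. The males have lipid-depleted adrenals and a weakened corticosterone response, so survival experiments need steroid and vehicle arms in each genotype.

Your cells, however, share one medium, which makes their steroid exposure during the assay identical, and your claim stops at the cultures. You therefore need no extra hormone groups. Run both genotypes side by side, count each donor mouse as one biological replicate, and compare uptake as you planned.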